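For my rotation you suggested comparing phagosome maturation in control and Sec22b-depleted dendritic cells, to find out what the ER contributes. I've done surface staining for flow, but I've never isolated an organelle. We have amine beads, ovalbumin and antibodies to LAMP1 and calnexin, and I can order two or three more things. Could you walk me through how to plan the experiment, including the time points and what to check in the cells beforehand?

Use flow cytometry on phagosomes in crude homogenates, which needs no purification. Order anti-ovalbumin, anti-Sec22b and anti-IRAP, assuming you have secondaries. Borrow glutaraldehyde to couple ovalbumin (0.5 mg/ml) to 3 µm beads.

First confirm knockdown by blot, and compare viability, CD11c, CD86 and bead uptake, since activation alters maturation. Also image IRAP against Sec22b per cell. Knockdown may deplete IRAP storage endosomes, which slow maturation, so if they're gone, faster maturation needn't reflect lost ER delivery.

Allow roughly two million cells per time point. Pulse for 15 minutes at 37°C with three beads per cell, wash cold, and chase for 0, 30, 60 and 120 minutes. Label external beads with anti-ovalbumin so you can exclude them.

Break cells through a 22-gauge needle in cold isotonic sucrose with protease inhibitors, practising first with trypan blue. Spin out nuclei gently, fix, permeabilise and stain, gating on single beads. Rising LAMP1 and falling ovalbumin track maturation, while calnexin suggests ER contribution.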